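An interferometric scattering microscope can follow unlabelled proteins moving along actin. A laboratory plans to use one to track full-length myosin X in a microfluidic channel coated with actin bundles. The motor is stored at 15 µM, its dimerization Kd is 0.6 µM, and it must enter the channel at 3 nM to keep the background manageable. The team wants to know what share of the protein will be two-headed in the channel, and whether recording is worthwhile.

Each processive track comes from an active dimer, whatever optics detect it. We therefore need the dimer population at the moment of observation.

1. Let M and D be the monomer and dimer concentrations. Total chain concentration is C = M + 2D, and dD/dt = k_on·M² − k_off·D.
2. At equilibrium, Kd = k_off/k_on = M²/D. Substitution gives M = (Kd/4)(√(1 + 8C/Kd) − 1). The share of chains in dimers, f = 1 − M/C, is then 0.87 in storage and 0.01 at 3 nM. Stopping here would suggest an almost empty recording.
3. Dilution divides M and D by the same factor. Immediately afterwards, f is therefore still 0.87.
4. Rewriting the rate equation gives df/dt = 2k_on·C(1 − f)² − k_off·f. Dilution has cut the first term five-thousandfold while leaving the second unchanged.
5. Dissociation thus governs the relaxation, and f(t) ≈ 0.01 + 0.86 exp(−k_off·t). After one dimer lifetime, about a third of the chains remain paired.
6. Kd fixes only the ratio of the rate constants, so it leaves that lifetime open. Inserting a generic k_on merely returns a guess. Autoinhibition multiplies the track count by an active fraction, which can be small and still suffice.

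Recording is therefore worthwhile, and the quantity to minimize is t. Hold the native motor at 15 µM while preparing and focusing the channel. Dilute just before injection, use short tubing, and mix anew for each channel instead of filling a reservoir for the day. No cargo or zipper is needed for this attempt. At 1 mM ATP, record for a few minutes to capture runs lasting a few seconds each.

Slow dissociation remains an inference, and the benefit vanishes if dimers separate during delivery. To check, plot tracks per actin length per minute against t, and inject an aged dilution for comparison. Fewer tracks from the aged sample would support the derivation's premise.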